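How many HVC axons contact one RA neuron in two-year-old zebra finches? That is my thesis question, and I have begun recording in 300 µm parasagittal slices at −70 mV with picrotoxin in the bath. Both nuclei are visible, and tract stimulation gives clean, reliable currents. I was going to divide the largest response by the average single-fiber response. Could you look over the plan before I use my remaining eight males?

That quotient could undercount the inputs, because it includes only axons still connected to your stimulation site. Clean responses show that some survived. Others may leave the slice along the way, even though HVC and RA lie about equally far from the midline.

Cut obliquely instead. Attach each hemisphere by its medial surface to a 26° slope, with the dorsal side at the bottom, and keep your 300 µm thickness. Pick the section richest in RA and incoming fibers, and stimulate about 1 mm dorsal to the nucleus.

There is little hard evidence for the exact angle, so cut the opposite hemisphere flat in your first few birds. Let maximal current decide, confirming each plateau by tripling the stimulus. A higher plateau with similar single-fiber responses means you kept more axons. If nothing improves, recheck the slope's direction and try slightly different angles.

Then calculate your quotient using only the chosen plane, leaving out recordings from other geometries. Present it as a minimum that assumes the currents add linearly.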